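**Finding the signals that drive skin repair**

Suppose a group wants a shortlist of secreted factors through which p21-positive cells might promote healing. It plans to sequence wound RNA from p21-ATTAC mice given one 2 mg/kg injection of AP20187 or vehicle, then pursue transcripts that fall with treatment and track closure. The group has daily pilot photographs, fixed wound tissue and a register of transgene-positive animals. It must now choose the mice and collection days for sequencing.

Begin by securing homozygotes for both arms. One transgene copy probably provides too little caspase at this dose, and sequencing wounds that have lost no cells cannot reveal what those cells secrete. Suspect this first if heterozygous pilot animals healed normally.

A positive PCR does not establish zygosity. Run genomic qPCR, subtract the reference gene's Ct from the transgene's, and then subtract the same difference for a known heterozygote. This gives ΔΔCt, and 2^(−ΔΔCt) is about two in homozygotes. Mate these animals together.

Next, inject just before injury and collect tissue within three days, recording area relative to day 0. Stored mRNA lets wound-edge cells produce p21 in as little as 90 minutes. Later samples contain many positive cells but may miss the signals that speed closure.

Before making libraries, stain 24-hour wounds for p21 protein and count each skin layer separately. Dermal cells may be lost while keratinocytes survive, so interpret the shortlist accordingly. Support for this design is limited and laboratories disagree, so verify depletion and an early delay in your own colony before paying for sequencing.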